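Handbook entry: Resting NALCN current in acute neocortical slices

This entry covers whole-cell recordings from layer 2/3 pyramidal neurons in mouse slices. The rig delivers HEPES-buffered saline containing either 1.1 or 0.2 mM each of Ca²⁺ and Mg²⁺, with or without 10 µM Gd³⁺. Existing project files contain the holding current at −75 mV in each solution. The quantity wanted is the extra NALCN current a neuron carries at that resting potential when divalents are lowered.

Reading the answer straight from holding current could make NALCN look up to about three times too small, or absent. Low divalents can recruit a voltage-dependent outward current that is also blocked by Gd³⁺ and cancels inward current near rest. This unidentified current was inferred in culture, so check for it in slices, even with a Cs⁺ internal.

1. Add 1 µM TTX to all solutions, because low divalents move sodium window current toward rest.
2. From −70 mV, deliver 50 ms steps spanning −100 to −50 mV at 10 mV intervals in each solution. Leave leak subtraction off, since the signal is itself a leak.
3. Average the closing 5 ms and form D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)] for each neuron. This isolates the Gd³⁺-sensitive gain.
4. Examine the curve and subtracted sweeps. NALCN reverses near 0 mV, so a much more negative reversal, or a transient outward current at −60 to −50 mV, reveals a mixture. A linear curve extrapolating to zero near 0 mV permits direct measurement at rest.
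5. Verify that D(V)/V plateaus toward −100 mV, where the outward current should be smallest. Without a plateau, try more negative steps and log the cell as unresolved.
6. Scale by driving force: ΔI(V) = D(−100) × (V − E)/(−100 − E), with E = 0 mV. At −75 mV, use 0.75 × D(−100). Fitting all voltages would bring the contamination back.
7. Look for inward current that fades during hyperpolarization, because scaling assumes fixed conductance. NALCN in cell lines can lose conductance at negative voltages, potentially leaving this estimate nearly threefold low. A deeper anchor could worsen that, and flat sweeps do not exclude it.
8. Record the net resting current alongside the scaled value, marked as approximate and not an upper bound. Other Gd³⁺-sensitive currents can also inflate it, so firm attribution needs knockout or knockdown.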